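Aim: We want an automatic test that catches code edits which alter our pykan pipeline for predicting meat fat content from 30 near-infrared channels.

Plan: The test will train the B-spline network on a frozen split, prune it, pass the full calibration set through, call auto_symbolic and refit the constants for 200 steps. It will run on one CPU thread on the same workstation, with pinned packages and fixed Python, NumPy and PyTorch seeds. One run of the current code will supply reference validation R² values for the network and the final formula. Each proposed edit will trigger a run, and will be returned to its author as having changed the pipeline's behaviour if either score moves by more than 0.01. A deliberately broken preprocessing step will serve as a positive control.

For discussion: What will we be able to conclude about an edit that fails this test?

Our 30 near-infrared channels are likely to be strongly correlated, so many different networks will fit almost equally well. Pruning and auto_symbolic are most stable when a few independent inputs feed a simple underlying formula. With our spectra, a tiny numerical difference could grow during training, push an edge across the pruning threshold or change which function wins a near tie. Refitting constants for 200 steps cannot undo those choices, so the formula's R² could plausibly move by more than 0.01.

That sensitivity would not make unchanged code fail if every run were identical. One CPU thread removes GPU and thread scheduling effects, while the frozen split, pinned packages and seeds remove the other obvious sources of variation. Passing the full calibration set through also ensures that symbolic fitting does not use whichever batch happened to be cached.

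However, pykan also obtains spline coefficients by least squares when it initialises and updates its grids, a step ordinary neural networks lack. Depending on our version, this can use PyTorch's default CPU solver, whose results are not necessarily identical between calls, even with fixed seeds. Clustered inputs can leave some spline coefficients poorly determined and magnify the discrepancy. We do not know that this happens on our workstation, but one reference run cannot exclude it. Nor can the broken preprocessing control, which would also fail a test that rejected everything.

Even with exact repeatability, a harmless edit could reorder a sum or consume an extra random number and lead to another formula. That would be a real change in output, but weak evidence that the author had changed the method or made it worse.

As planned, then, a failure will tell us only that this run differed from the reference, and we are confident that this is too little to blame the edit. Before enforcing the test, we should run the unchanged code about twenty times in fresh processes. If a score repeats exactly, we can attribute a later shift to the edit, without assuming it is a bug. If it wanders by anything approaching 0.01, as the formula's score is the more likely to do, we should not use it to return edits.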